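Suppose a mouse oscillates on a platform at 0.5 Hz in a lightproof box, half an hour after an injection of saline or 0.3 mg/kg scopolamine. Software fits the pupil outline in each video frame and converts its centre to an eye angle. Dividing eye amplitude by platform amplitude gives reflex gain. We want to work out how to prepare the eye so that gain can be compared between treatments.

Finding the centre requires a pupil small enough to outline. Its size reflects adrenergic dilation opposed by muscarinic constriction. Pilocarpine strengthens constriction, but scopolamine blocks its receptors, as it would for any muscarinic agonist. The remaining option is to reduce dilation. Therefore, give pilocarpine together with brimonidine 0.2%/timolol 0.5%, in which brimonidine suppresses noradrenaline release. Because the drops might themselves alter gain, every group and baseline must receive both. This reasoning has only practical experience behind it, so verify pupil size and tracking in darkness under scopolamine beforehand.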